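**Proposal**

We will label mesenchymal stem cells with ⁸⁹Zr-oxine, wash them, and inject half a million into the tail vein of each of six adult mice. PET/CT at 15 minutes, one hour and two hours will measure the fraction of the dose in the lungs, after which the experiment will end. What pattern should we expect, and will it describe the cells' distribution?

**Review**

The design locates cells through a tracer that can survive them. Given time, such tracers separate and accumulate at sites that their carriers never reached. With this label, dying cells shed zirconium that builds up in the skeleton, so studies lasting days need deferoxamine, started before injection and continued throughout.

This study, however, measures lungs and stops at two hours. Chelation makes little difference during the first four hours, and lung curves are essentially the same with or without it.

I recommend proceeding as written, with no chelator. Expect strong lung signal from the first scan, because these large cells lodge in the first capillary bed that they meet. Draw the lung regions on CT, correct for decay, and report the percentage of injected dose as early cell trapping.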